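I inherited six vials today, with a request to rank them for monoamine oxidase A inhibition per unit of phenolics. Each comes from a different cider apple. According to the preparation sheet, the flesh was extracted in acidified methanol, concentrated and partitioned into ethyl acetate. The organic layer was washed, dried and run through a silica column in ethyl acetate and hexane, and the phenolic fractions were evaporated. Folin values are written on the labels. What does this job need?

Most people would redissolve the residues, run dose–response curves and compare IC50 values in gallic acid equivalents. Having read the sheet, I think that is right.

I would hesitate if these were simply centrifuged methanol extracts. Apple thaumatin-like protein can remain dissolved in those, and since the protein fraction inhibits this enzyme, a ranking by phenolic content could partly reflect something other than phenolics. But my material had to enter ethyl acetate and then elute from bare silica in organic solvent. A water-soluble protein of that size will not follow that route. I therefore have no reason to book the gel tank or a sizing column.

I will dissolve all six residues in the same solvent and repeat the Folin readings on the fresh stocks. Each gets a replicated dilution series at a fixed final solvent concentration, with vehicle wells, a readout-interference control and clorgyline as the reference inhibitor. Then I will fit the curves and rank the fractions, noting that the comparison covers the phenolics this preparation recovers.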